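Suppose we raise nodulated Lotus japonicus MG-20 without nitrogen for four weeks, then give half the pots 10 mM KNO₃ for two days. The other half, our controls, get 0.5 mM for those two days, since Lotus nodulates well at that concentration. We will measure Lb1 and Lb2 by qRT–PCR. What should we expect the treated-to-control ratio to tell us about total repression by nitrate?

Your controls receive nitrate too. Two days at 0.5 mM can lower these transcripts by roughly one-third to two-thirds, depending on the gene.

Call a gene's nitrate-free expression E, and the fractions remaining at low and high nitrate a and b. You measure bE/aE = b/a, although you want b. If a is one-half, fold repression appears half its true size. Because a varies between genes, comparisons between them are distorted too.

Recovering b requires measuring E. Add a 0 mM group, harvest everything together, and divide both nitrate groups by it.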